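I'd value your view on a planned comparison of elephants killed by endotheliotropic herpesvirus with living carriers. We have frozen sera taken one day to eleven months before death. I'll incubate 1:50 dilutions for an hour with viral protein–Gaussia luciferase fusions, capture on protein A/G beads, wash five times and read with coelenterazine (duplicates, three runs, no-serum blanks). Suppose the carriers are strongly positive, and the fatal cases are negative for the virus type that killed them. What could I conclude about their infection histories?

The measured quantity is virus-specific IgG, which must be present in the animal, survive storage, bind the fusion protein and remain on the beads. In the animal, abundant viral antigen could tie up antibody shortly before death, and vascular leakage could remove some more. Turning a carrier-level signal into background would require nearly complete removal, however. That is a stretch even in a terminal sample and would not explain negatives collected before illness.

In the freezer, IgG could aggregate or degrade, making an infected animal look naive. Again, almost all activity would have to disappear, whereas IgG normally survives years of frozen storage and several thaws. Reactivity to another virus type or a common antigen in the same serum would confirm its integrity. During capture and washing, much of the IgM and weakly binding antibody is left behind, so a response only days old could be missed. An established response should be retained, and the carriers show that antigen binding, elephant IgG capture and light production all work.

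The remaining gap is timing, since serum cannot contain antibody made after the bleed. An animal negative eleven months before death could have seroconverted unnoticed in the interval. Samples from the final days or weeks largely close that gap, because reactivation of an established infection should be preceded by IgG.

The best reading is that the carriers had established infections, while the fatal cases most likely died of primary infection with the type that killed them, without detectable maternal or acquired antibody to the antigens tested. This is strongest for animals sampled near the onset of illness, while early samples establish status only on their collection dates. It does not exclude previous infection with other types, or prove that antibody itself protects the carriers.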